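A computational chemist would expect a cutoff for drug-binding pockets to carry over between proteins. But the FTMap cutoff, a count of simulated probe clusters established in soluble proteins, rejects many real pockets in membrane receptors, probably because competing sites draw the probes away.

Now consider sorting the outer cells of a larval zebrafish heart. Anything showing a muscle marker is normally discarded as contamination. For unknown reasons, some true outer cells on the ventricle show it faintly, so that region is depleted. In both fields, a definition drawn from ordinary members removes one particular class.

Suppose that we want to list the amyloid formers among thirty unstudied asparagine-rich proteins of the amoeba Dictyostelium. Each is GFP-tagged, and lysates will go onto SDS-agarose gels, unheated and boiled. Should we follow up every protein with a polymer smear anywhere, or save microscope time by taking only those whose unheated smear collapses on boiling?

The second option asks strangers to behave like familiar yeast prions, and such demands make the survivors look deceptively uniform. Collapse is our imported cutoff, and the toughest amyloids would be our discarded ventricular cells. We could wrongly decide that amoeba amyloids are all heat-sensitive.

Amyloid from one divergent yeast Sup35 partly withstands boiling, and its isolated prion domain enters the gel only once boiled. In amoebae this is merely a suspicion, but the first option lets us test it. Treat both aliquots for seven minutes in 1% SDS, and verify that a heat-sensitive control collapses. Accept a smear in either lane as evidence, then look in cells for assemblies that bind thioflavin T and survive ten minutes in 10% hexanediol with a permeabilizing agent.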